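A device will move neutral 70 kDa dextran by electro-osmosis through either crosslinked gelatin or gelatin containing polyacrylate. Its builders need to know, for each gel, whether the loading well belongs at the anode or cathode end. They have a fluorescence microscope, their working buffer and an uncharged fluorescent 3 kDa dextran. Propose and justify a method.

Model answer: The available probe is much smaller than the cargo, and porous materials can favour different sizes. Enlarging a dextran can slow it in gelatin but speed it in the blend, probably through differences in pore structure. Not every laboratory finds this, so a claim about relative speeds would need checking at the cargo's size.

Placing a well, though, requires only a direction. An uncharged molecule has no electrophoresis of its own and drifts the way the liquid goes. Sieving or exclusion may change its pace, but neither sends it upstream.

The 3 kDa tracer will therefore do. Load it midway along each gel, in working buffer, and follow it for equal periods with the field on and off. Put the well at the end from which the field carries it away.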